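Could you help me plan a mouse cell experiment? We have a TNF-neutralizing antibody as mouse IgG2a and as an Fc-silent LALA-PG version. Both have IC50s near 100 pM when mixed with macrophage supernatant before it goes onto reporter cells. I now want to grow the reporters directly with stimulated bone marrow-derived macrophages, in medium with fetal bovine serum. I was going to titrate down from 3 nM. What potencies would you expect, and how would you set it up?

I would plan for the IgG2a to remain near 100 pM and the silent version to rise to around 1 nM. Your 3 nM top dose could therefore miss its plateau.

TNF released continuously next to a reporter is probably harder to neutralize than TNF already bound in a tube. Mouse IgG2a, like human IgG1, binds CD64, so it can capture cytokine on the producing cell. Expect that to preserve its supernatant potency, with little further gain. The silent antibody bears the whole penalty.

I am extrapolating from limited evidence on human IL-23 and THP-1 cells, so treat your first plate as a pilot.

1. Repeat both premixed baselines using your current macrophages' conditioned medium.
2. Allow 5-20 times baseline for LALA-PG, currently 0.5-2 nM. Run twelve threefold dilutions of each antibody from 200 nM, which is 100 times the upper estimate.
3. Prime overnight with mouse IFNγ, trying 10 ng/mL, and stain for CD64.
4. Borrow the THP-1 starting conditions of 250,000 producers, 20,000 reporters and 8 µg/mL R848 in a 96-well plate, then adjust them. Adherent macrophages will probably need a lower density. Give antibody and stimulus together.
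5. Follow antibody-free wells over time and read at their peak. TNF may peak well before the 16 hours typical of the IL-23 assay. Check that R848 alone leaves your reporter quiet.
6. Fit four-parameter curves with both plateaus defined, and average log IC50s across preparations. Give each antibody's change from baseline and the ratio between them.
7. Test the explanation. The Fc should make no difference in supernatant, TNF transcripts should be comparable, and CD64 blockade should weaken the IgG2a. Add a reverse Fc swap on another clone if you can.

Competing IgG could reduce anchoring, so do not assume that any advantage will carry into mice.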